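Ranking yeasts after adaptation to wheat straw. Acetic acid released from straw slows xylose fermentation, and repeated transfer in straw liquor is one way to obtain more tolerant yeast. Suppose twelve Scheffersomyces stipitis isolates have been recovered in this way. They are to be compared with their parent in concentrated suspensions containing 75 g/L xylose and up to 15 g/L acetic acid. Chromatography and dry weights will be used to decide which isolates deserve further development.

In a dense suspension, the inoculated cells do most of the work, so their history matters. Xylose-grown cells display their induced capacity, whereas glucose-grown cells must first induce the pathway under stress. Adaptation can improve either ability, and an isolate that trails its parent after one preculture may lead after the other. Eliminating the lag can therefore eliminate the trait being sought.

1. Raise each isolate and the parent on 50 g/L glucose and, separately, on 50 g/L xylose in otherwise identical medium.
2. Collect cells at equivalent growth stages before sugar exhaustion, wash without sugar, and inoculate promptly at an optical density of 40–50.
3. Ferment with 0, 5, 10 and 15 g/L acid at equal pH and aeration.
4. Compute q = xylose consumed / (time × mean biomass) over a shared period beginning at inoculation and ending before any culture is depleted.
5. Rank against the parent within each preculture.

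Evidence for reversals is narrow, so check for a strain × preculture interaction. Where orders differ, use the glucose-grown order for glucose-first processes and the xylose-grown order for induced cells entering low-glucose liquor. Verify finalists in straw hydrolyzate.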